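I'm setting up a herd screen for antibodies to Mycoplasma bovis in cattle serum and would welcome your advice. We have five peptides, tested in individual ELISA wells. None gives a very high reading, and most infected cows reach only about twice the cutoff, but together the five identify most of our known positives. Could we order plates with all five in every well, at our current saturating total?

Hold the order, because modest responses like yours could lose twenty sensitivity points or more. Even with surplus antigen, combined peptides usually read below an animal's best individual well, probably because fewer antibodies can attach with both arms. Strong peptides generally tolerate that drop. Outcomes with small pools vary by lab, so coat a trial plate first. Run the same sera, including borderline cows, on pooled and individual wells, and calculate the pool's own cutoff from uninfected cattle. If too many positives disappear, keep five wells or find stronger epitopes.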